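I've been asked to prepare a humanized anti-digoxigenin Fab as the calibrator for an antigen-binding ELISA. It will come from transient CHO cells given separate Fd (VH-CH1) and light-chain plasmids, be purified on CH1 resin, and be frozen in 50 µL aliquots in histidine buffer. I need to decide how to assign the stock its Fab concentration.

Any protein assay gives me a total, and I'd be tempted to call it all product on the strength of one band. But related molecules that share a recognition site and a mobility are lumped together. That's how a brain blot can exaggerate secreted amyloid precursor protein: the full-length form binds the same antibody and runs in nearly the same place.

My resin recognizes CH1, and a pair of Fd chains would have both that domain and Fab's size. If it didn't bind antigen, my label would be too high, and so would every unknown read against it.

This can really happen. Some humanized heavy chains get past BiP without a partner light chain, and CHO cells secrete them as disulfide-linked homodimers even in a co-transfection. They look like Fab by capture, SEC-MALS, gel and melting temperature, and a positive ELISA shows only that some Fab is there.

First, then, I'll get a non-reduced intact mass spectrum and check for Fd–light, Fd–Fd and light–light. If just the first two are present, I'll measure the calibrated molar Fd:light ratio, R, on resolved, reduced chains. I'll discount the total concentration by the dimer fraction, (R−1)/(R+1), before labelling any tubes.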